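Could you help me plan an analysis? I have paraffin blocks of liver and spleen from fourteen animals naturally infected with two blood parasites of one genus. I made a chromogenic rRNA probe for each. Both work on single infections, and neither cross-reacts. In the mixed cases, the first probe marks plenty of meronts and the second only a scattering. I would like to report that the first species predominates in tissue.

Neither of your stains shows how many meronts are there altogether. The scattering could mean a scarce parasite or a probe that misses it, since your controls show only that each probe can bind selectively. I would proceed as follows.

1. Recut every block, staining consecutive sections with the first probe, a genus probe, the second probe, and haematoxylin and eosin. Losses vary between specimens, so checking a few will not do.
2. Count meronts per unit area in matching regions, omitting blood stages, to obtain species densities A and B and genus density G. Repeat some genus sections to gauge sampling variation.
3. Treat several single infections likewise to estimate each probe's sensitivity relative to G.
4. Where A + B agrees with G, use A/(A + B). Where it clearly exceeds G, investigate cross-hybridization or weak genus staining.
5. Where it falls short, list 1 − (A + B)/G as unassigned, and give the first species a range from A/G to 1 − B/G.

Write "predominates" only for organs where A/G clearly exceeds half. These limits assume equal genus detection and no third species.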